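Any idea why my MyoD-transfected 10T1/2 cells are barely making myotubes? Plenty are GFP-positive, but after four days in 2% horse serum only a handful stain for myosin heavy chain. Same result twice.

My first suspicion is that the green cells aren't making enough active MyoD, since 10T1/2 cells normally turn on myosin heavy chain within three or four days in low serum. Even unfused cells should stain, so this looks like more than a fusion problem.

The quickest check is to stain for MyoD a day or two after transfection and for myogenin after two days in horse serum. Run a proven, untagged MyoD plasmid alongside if you can borrow one.

- If MyoD is weak or absent in green cells, sequence the plasmid and check the promoter and reading frame. If GFP is on a separate plasmid, use about four times as much MyoD DNA as GFP DNA. GFP is far more stable than MyoD, so it can linger after useful expression has ended.
- If MyoD is nuclear but myogenin is missing and the control plasmid works, suspect the construct. A GFP fusion or leftover 2A tail can reduce activity, so use untagged MyoD with an IRES or separate marker.
- If both plasmids give little myogenin, look at the culture conditions. Transfect at about 70% confluence and switch 24 to 48 hours later, when nearly confluent. Rinse twice with PBS to remove growth serum, then feed DMEM with 2% horse serum and 5 to 10 µg/ml insulin every day or two. If that fails, thaw an early passage vial and try another serum lot.
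- If myogenin is plentiful and the cells are elongating, extend to day 6 and test your myosin stain on differentiated C2C12 cells. MF20 is a good choice because it recognises the embryonic isoform, which antibodies specific for adult myosin can miss.

Score the fraction of green cells that are myosin-positive rather than counting myotubes, because converted cells surrounded by untransfected neighbours often stay mononucleate. If you need large myotubes, or transient expression keeps fading, move to retroviral or lentiviral MyoD, ideally inducible so you can select and expand the cells first.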